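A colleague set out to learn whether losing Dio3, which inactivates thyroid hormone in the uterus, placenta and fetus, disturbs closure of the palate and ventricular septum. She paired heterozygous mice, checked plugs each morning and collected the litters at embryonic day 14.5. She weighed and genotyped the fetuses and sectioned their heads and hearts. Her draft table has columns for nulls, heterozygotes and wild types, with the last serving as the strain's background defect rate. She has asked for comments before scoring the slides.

The weak point is the last column. Those wild types had a Dio3-heterozygous mother and mutant neighbors, and such fetuses can themselves be undersized, with open palates or septa. Calling their defects background would write off part of the phenotype. If all three columns looked alike, she might dismiss it entirely.

I recommend these changes, of which the first matters most.

First, breed wild-type × wild-type litters from the same colony, with parents of comparable age and parity. Run new intercrosses during the same weeks, so that cross is not confounded with collection date. Her existing litters can supply the between-litter variance for deciding how many dams to use.

Second, give the offspring of wild-type parents their own fourth column. Because Dio3 is imprinted, add a note that the heterozygote column mixes maternal and paternal inheritance.

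Third, code the slides so that the scorer knows neither parentage nor genotype. Plot each defect against body weight, which may predict it better than genotype does.

Fourth, collect both crosses at day 18.5 as well. The palate and septum are normally closing around day 14.5, so a modest delay can resemble a malformation.

Fifth, analyze the two days separately, since weight effects can change direction. Include cross, genotype, sex and litter size, with a random term for litter. Subtract wild-type littermates from nulls to obtain the fetal genotype effect. Subtract the fourth column from wild-type littermates to obtain the shared effect. Add the two for the full departure from normal.

Finally, let the two wild-type columns decide the presentation. Close agreement with a narrow interval would justify her original control for that outcome. Disagreement calls for checking mating records and litter sizes and reporting both.

She should not claim that a difference proves excess thyroid hormone in the wild types. That mechanism remains a hypothesis, and separating parental from sibling influences would take reciprocal crosses or embryo transfer.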